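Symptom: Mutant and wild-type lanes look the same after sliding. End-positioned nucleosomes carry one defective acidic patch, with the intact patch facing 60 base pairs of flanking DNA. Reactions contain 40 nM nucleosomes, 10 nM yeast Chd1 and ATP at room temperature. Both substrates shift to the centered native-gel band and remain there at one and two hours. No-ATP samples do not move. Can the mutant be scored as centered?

The enzyme here is Chd1, which centers nucleosomes even when one acidic patch is defective. An early centered band misleads when an ISWI remodeler, such as ACF, is scarcer than its substrate and the lone intact patch faces the flank. Those octamers continue toward the far end overnight or over days. Chd1 does not produce that second phase, so multi-day sampling and an excess-enzyme reaction are unnecessary here. Matching lanes are expected. Quantify the centered fraction as usual and report that Chd1 centers both substrates.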